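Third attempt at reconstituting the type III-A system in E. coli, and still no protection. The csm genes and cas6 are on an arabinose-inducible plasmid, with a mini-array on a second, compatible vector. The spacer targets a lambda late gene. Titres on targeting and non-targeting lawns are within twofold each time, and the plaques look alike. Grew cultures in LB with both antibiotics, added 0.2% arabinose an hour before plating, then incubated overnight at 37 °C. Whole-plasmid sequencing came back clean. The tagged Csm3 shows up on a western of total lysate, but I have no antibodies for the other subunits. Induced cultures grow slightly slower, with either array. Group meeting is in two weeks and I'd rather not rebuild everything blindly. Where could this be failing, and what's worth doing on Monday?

My first suspect is spacer orientation. Type III-A needs a crRNA complementary to the transcript, so check that on Monday, and confirm that the target's flank cannot pair with the repeat-derived tag. Either fault needs only a new spacer.

Next is the late target, which may trigger immunity too late and depends heavily on Csm6. Check that csm6 is included, and order two spacers against early lytic transcripts. Also put 0.2% arabinose in both agar layers, because induction fades after plating.

To separate these from an inactive complex, compare transformation of plasmids carrying transcribed and untranscribed targets under induction. Interference points to phage timing. If there is none, pull down Csm3 from soluble lysate and look for partner subunits and mature crRNA. Missing crRNA implicates Cas6 or the array, while insoluble protein warrants trying 30 °C.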